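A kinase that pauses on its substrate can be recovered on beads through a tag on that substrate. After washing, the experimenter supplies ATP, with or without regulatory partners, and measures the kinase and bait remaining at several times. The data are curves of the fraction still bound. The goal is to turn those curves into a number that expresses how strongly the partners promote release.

Each curve sums the behavior of two possible populations. Some complexes still hold ADP from an earlier phosphorylation, while others have an empty pocket.

1. An empty complex binds ATP, phosphorylates the substrate and separates with a fast rate constant, a.

2. An occupied complex must first lose ADP. When that step is limiting, it separates with a much smaller constant, b. Suppose that regulators increase b.

3. If e is the empty fraction and P is the unreleased plateau, the bound fraction is approximately F(t) = P + (1 − P)[e·exp(−at) + (1 − e)exp(−bt)].

4. The initial release rate is therefore (1 − P)[ea + (1 − e)b]. When isolation leaves e near one, b barely contributes, and direct ATP addition makes strong and weak regulators look alike. Isolated aPKC–Par6–Lgl behaves this way, losing most of its kinase within minutes even at 16 °C.

5. To expose b, drive e toward zero. Preincubate the beads with 10 µM ADP in 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl2. Loading for 10–15 minutes and leaving the ADP present are starting suggestions.

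6. Keep release slow enough to sample by using 16 °C and 100 µM ATP. Take time zero, add regulators and immediately add ATP, since prolonged warm exposure to regulators can itself remove complex. Separate and wash beads at 2.5, 5, 10 and 15 minutes.

7. The curve now reduces to F(t) = P + (1 − P)exp(−kt), with k reflecting b. Fit kinase/bait values normalized to time zero, and compare k(1 − P) against ATP alone. Use early slopes for slow curves.

This model rests on a few release curves, without direct measurement of occupancy, and should apply only where ADP departure is regulated and rate-limiting. Check that loading suppresses release by ATP alone and that regulators restore it. A remaining fast phase suggests that e is still appreciable, so load longer or with more ADP.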